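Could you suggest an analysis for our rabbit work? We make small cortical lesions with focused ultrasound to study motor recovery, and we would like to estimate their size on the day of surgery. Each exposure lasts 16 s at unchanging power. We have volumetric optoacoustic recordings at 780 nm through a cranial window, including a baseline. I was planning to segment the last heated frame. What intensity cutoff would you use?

Use the time course instead, because coagulated brain can dim mid-exposure, probably through increased scattering, leaving the core with less gain than its surroundings. Average baseline-normalized changes in 0.3 mm shells shaped like the focus. Fit A(1 − exp(−t/τ)) during heating only, and accept shells as lesioned when a clear rise is interrupted and R² is below 0.95. The volumes enclosed by the outermost accepted shell's inner and outer surfaces give your approximate range. Results vary between groups, so verify both the dimming and the cutoff with rabbit histology.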